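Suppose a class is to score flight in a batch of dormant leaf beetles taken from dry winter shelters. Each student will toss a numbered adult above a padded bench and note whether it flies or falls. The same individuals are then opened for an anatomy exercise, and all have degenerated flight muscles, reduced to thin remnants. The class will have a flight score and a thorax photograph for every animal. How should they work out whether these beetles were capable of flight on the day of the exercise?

Begin with what has to happen for a flight to be recorded.

1. The beetle needs working flight machinery, and it must use that machinery during the test. Let c be the fraction capable of flight, and r the fraction of those capable beetles that respond. The expected fraction flying is f = c × r.

2. A positive f requires a positive c. That is why a successful toss is enough to demonstrate flight.

3. A zero can arise in two ways, because either c or r may be zero. The flight scores alone cannot separate them.

4. The second possibility is real in fully dormant *Luprops tristis*. They do not fly when tossed, yet fly en masse from an earthen tile half covered with water. For dormant, wetness-avoiding beetles whose muscles are intact or unexamined, a failed toss is therefore a reason to try that tile.

5. Changing the test can only change r. Whether the tile supplies a motive to escape wetness or simply allows time to rouse is unsettled, but neither would supply missing muscle.

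6. Now use the anatomy. Every beetle in this exercise has degenerated flight muscles, so c = 0 for the animals tested. This evidence is independent of their willingness to perform, and it comes from the very individuals being scored.

7. Substitution gives f = 0 × r = 0 for any r. Their falls are true negatives, and a wet tile could not have produced flight. The ambiguity in step 3 has gone.

The class should thus use the ordinary toss, record the number flying out of the number tested, and pair each score with its photograph. They should report these individuals as unable to fly on that day, citing the dissections as the evidence for muscle degeneration.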